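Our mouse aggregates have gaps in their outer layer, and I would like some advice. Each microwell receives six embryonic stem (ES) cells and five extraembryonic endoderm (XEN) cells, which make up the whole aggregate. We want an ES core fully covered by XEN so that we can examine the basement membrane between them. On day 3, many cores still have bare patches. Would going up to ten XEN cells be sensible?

Raise XEN to about ten per well, keeping ES at six. Extra XEN becomes a hazard when trophoblast stem cells also need the ES surface, because XEN binds it more strongly and can shut them out. Your aggregates contain only ES and XEN, so there is no competing contact to protect, and complete enclosure is your goal. Dose responses are mixed between labs, so run five, eight and ten side by side. Stain both lineages on day 3 and take the lowest dose that reliably gives a continuous monolayer.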